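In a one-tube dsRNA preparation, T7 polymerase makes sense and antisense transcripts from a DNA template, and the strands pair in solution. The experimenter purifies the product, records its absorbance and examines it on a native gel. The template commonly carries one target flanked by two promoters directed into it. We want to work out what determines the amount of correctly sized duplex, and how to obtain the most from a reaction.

Each duplex requires one transcript of each strand. With a single target, polymerases must cross the same DNA in opposite directions, where they probably interfere.

Separating their paths requires two target copies, with promoters pointing outward from a central spacer of about 225 bp. The leftward polymerase must make antisense and the rightward one sense, so both copies need sense on the top strand. This layout yields roughly three- to sevenfold more in vitro, although that advantage does not generally carry over to E. coli.

Transcripts must also end. Run-off ends give more apparent multimers, so place three terminators beyond each copy and linearize in the backbone. Termination at different positions leaves unpaired tails, which makes trimming necessary. Transcribe 250 fmol per 20 µL for two hours at 37°C, add DNase and RNase T1, and purify.

Absorbance now reflects duplex, so micrograms equal A260 × 46.5 × dilution factor × volume (mL). Multiply by the gel's full-length fraction. Because the mechanism is inferred and evidence is sparse, pilot both layouts before scaling.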